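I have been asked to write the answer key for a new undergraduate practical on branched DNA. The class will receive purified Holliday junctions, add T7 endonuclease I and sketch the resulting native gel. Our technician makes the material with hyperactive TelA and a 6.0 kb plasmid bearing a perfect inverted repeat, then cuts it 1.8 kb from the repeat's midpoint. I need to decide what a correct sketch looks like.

Normally I would draw paired arms at 3.6, 6.0 and 8.4 kb, but that key would probably penalize good work. These junctions mostly yield lone arms even in short digests, as if all four strands were severed. I will draw 4.2 kb and a fainter 1.8 kb as the main bands, with the pairs secondary. Requesting an asymmetric centre would not reliably restore the textbook picture. Since the evidence is one lab's qualitative gels, I will rehearse the digest, including untreated junction and nuclease-treated linear substrate as controls.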